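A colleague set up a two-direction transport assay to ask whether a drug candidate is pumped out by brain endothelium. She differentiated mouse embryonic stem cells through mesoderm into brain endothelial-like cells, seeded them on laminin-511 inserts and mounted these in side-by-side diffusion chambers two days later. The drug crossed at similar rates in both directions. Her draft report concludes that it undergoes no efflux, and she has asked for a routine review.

The conclusion is premature, because leakage runs both ways and pulls an efflux ratio towards one. Her timing fits human iPSC models, whereas these mouse cells tighten over roughly a week. She should repeat on collagen IV/fibronectin, expecting about double the resistance that laminin-511 allows, and feed daily with retinoic acid maintained. Inserts should be mounted once resistance plateaus, typically around 350–400 Ω·cm² during days 5–10. With evidence limited to one line, she should track her own readings and verify tightness after mounting with a non-transported marker of similar size.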